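We test proteins on cells carrying the endotoxin receptor TLR4 to make sure that contaminants won't stir up an immune response. But a preparation from endotoxin-free bacteria can leave those cells silent and still excite innate immune cells, probably because it carries lipoproteins. The test notices only stimulation arriving by one route.

So a negative can be much narrower than the question you asked. Take that thought to the electron microscope.

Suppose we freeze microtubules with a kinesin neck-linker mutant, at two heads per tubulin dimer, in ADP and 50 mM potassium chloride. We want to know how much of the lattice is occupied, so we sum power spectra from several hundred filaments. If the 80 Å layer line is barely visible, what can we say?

Once more, we have a detector for just one version of the event, and every other version will read as nothing. The reporter sees stimulation through one receptor, and our line sees binding in regular register. Heads that hang on but sway are our unnoticed stimulants. We could announce poor affinity for a motor that covers the filament.

All we can say so far is that there is little ordered decoration, because the line measures order along with occupancy. So average the segments in real space, without favouring the handsome ones. Compare density beyond the wall with bare and saturated wild-type controls. If plenty is there, call it disordered binding, and back that up by co-sedimentation in the same salt and ADP.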